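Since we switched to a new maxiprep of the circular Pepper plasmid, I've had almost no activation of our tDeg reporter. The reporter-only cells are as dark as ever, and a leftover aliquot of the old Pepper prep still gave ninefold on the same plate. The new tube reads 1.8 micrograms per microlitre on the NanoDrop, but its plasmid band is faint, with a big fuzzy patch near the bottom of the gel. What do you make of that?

Your new maxiprep is probably mostly bacterial RNA. That gives a fuzzy patch at the bottom of the gel and absorbs at 260 nm, so the NanoDrop counts it and you transfect far less plasmid than you think. The old aliquot's ninefold response clears the cells and reporter. Usually the RNase A in the resuspension buffer was omitted or has aged, or the prep was overloaded.

To confirm, treat a little with DNase-free RNase A for 15 to 30 minutes at 37°C and run it beside untreated sample and the old prep. The patch should vanish. A Qubit dsDNA assay will give a much truer concentration, while a 260/280 ratio near 2.0 is only a hint. If the patch survives RNase, it's degraded DNA, and you should remake the prep from an endA-negative strain such as DH5alpha.

You can rescue an RNA-heavy tube with about 100 µg/mL RNase A, followed by repurification on a transfection-grade column and requantification. Don't just transfect more, because the RNA also ties up your reagent.

If little plasmid is there, I'd start again from a fresh colony with fresh antibiotic, new RNase A and the kit's recommended culture volume. Check it by digest and test it beside the old aliquot, saving a microlitre of that for retransformation. If a clean prep still fails, sequence it.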